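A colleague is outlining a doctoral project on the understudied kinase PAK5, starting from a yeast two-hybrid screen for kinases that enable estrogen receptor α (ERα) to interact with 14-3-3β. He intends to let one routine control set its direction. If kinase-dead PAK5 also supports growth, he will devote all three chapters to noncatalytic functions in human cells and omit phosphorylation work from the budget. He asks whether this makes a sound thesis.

The outline would steer the student away from a real effect. Dead PAK5 does support yeast growth with this pair. When overexpressed in HEK293 cells, however, wild-type PAK5 increases both ERα phosphorylation and ERα pull-down by 14-3-3β, and the dead mutant does not. The yeast control cannot choose the thesis topic.

A sensible first chapter would make that comparison in the student's own hands. Transfect mammalian cells with ERα plus wild-type PAK5, equally expressed dead PAK5 or empty vector. Quantify phosphoprotein stain per unit of total protein stain in immunoprecipitated ERα. Independently, measure the ERα that bead-bound recombinant 14-3-3β recovers from each lysate. Look for increases that only wild type produces.

Why, then, is activity dispensable in yeast? Bridging is the likely answer, since PAK5 binds 14-3-3β and could tether the two partners. It is also possible that PAK5 promotes ERα phosphorylation only in human cells, perhaps through another kinase. He need not settle this to fix the outline. He should restore the phosphorylation budget and let the mammalian comparison shape the later chapters.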